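Is it fair to grow two cultures for the same length of time? Lung alveolar cells made from stem cells fill a culture about three times sooner than those taken from tissue. Kept waiting, they drift in identity and resemble their counterparts less. Equal treatment can handicap whatever runs at a different pace.

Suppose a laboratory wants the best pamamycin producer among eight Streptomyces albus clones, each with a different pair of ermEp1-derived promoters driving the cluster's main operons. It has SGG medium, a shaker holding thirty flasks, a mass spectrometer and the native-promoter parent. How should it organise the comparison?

These candidates are also differently made, so any single endpoint may suit some and penalise others. Here the likely danger is stopping too soon, something the lung cells could not tell us. The parent peaks at 36–48 h, and harvesting everything then could eliminate the eventual winner.

Although called constitutive, ermEp1 derivatives can delay production from about 12 h to 24 h and sustain it for days longer. The evidence covers few clones, so measure your own. Sample triplicates every 12 h for at least 96 h, adding points between 12 and 30 h, and rank strains by their individual maxima. Follow promoter timing and strength with reporters, and assess balance separately, because a strong promoter paired with a moderate one can outproduce two strong ones.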